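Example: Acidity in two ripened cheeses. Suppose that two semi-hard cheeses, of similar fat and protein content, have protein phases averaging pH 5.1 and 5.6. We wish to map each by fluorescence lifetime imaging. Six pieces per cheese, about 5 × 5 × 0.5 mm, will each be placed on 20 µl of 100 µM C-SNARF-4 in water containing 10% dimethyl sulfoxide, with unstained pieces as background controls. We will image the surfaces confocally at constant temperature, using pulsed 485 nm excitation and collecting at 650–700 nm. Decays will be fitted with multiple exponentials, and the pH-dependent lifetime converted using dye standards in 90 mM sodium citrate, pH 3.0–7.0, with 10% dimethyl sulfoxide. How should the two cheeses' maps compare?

If your maps came out wrong despite good standards and dim unstained pieces, I would suspect the transfer of the calibration from citrate to cheese. Neither control contains dye in contact with protein. C-SNARF-4 is an aromatic dye entering a phase with very roughly 300 mg/ml of casein, so substantial binding is likely. Binding can change both its pKa and its lifetimes, and a multiexponential fit will not automatically separate that from acidity.

The margin is small. With a pKa near 6.4, only about 5% of the dye is in its basic form at pH 5.1, and 14% at pH 5.6. Lifetime therefore changes modestly across this interval, and a plausible binding effect could equal or exceed your whole signal. Similar composition should make the bias similar in both cheeses, but will not remove it.

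I would expect the pH 5.6 cheese probably still to rank higher, but the maps are unlikely to read 5.1 and 5.6 or preserve the 0.5 gap reliably. Apparent patches may also reflect binding. Calibrate in cheese adjusted to several pH values, verified by electrode after equilibration, and check that a useful lifetime response survives in both cheeses before converting to pH.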